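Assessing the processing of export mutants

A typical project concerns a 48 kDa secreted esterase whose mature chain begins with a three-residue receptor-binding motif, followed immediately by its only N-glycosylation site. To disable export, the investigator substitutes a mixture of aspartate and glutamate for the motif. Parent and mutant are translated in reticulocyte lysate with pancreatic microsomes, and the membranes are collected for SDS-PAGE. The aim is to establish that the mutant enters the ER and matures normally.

An intact sequon does not guarantee a glycan. Acidic residues between the cleavage site and the sequon can prevent glycosylation while leaving cleavage normal. The mutant then runs 2–3 kDa below the parent, which can be glycosylated even though its receptor binds alongside the site during synthesis. Some acidic mutants keep their glycan, and findings vary between laboratories, so each construct needs testing.

Prepare three standards with glutamine replacing the acceptor asparagine: one otherwise normal, one with the acidic substitution, and one with cleavage blocked. Analyze everything with and without proteinase K. Interpret only protected bands, because untranslocated precursor can resemble glycoprotein. Continue electrophoresis until the 26 kDa marker leaves the gel.

A mutant level with the first two standards, below the parent, is cleaved and unglycosylated. One running above the second standard carries a glycan. If those standards disagree, the third distinguishes failed cleavage from a charge effect. Confirm with Endo H, which lowers the parent but leaves an unglycosylated mutant unmoved.

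Where the glycan is missing, verify that the first standard still binds the receptor and is secreted, then compare the motifs in that glycan-free background.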